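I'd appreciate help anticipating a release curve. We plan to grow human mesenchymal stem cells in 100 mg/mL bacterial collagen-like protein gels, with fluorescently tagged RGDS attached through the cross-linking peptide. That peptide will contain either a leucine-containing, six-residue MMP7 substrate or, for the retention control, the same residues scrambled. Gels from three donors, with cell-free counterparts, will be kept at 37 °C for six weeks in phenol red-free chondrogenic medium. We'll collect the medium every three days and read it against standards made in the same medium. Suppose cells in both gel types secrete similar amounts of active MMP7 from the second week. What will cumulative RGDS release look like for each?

The cleavable gels should release much more RGDS. Expect a small, shared washout of unattached peptide in the first few collections. From the second week, the cleavable curve should climb, then flatten as accessible linker is used up. The scrambled curve should stay low, creeping along at or a little above the cell-free baselines.

With similar active MMP7 in both, the difference comes down to how readily each linker is cut. Could MMP7 also attack the control? The scramble still contains leucine, which the enzyme favours just after the cut, but efficient cleavage also needs suitable neighbouring residues, and scrambling normally disrupts those. The triple-helical backbone is a poor MMP7 substrate too, and an occasional nick would leave most label attached to such a dense network. To erase the contrast, these routes would have to approach the rate at a purpose-chosen site, which is unlikely. Any backbone loss would also occur in both gels, so the curves should separate clearly.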